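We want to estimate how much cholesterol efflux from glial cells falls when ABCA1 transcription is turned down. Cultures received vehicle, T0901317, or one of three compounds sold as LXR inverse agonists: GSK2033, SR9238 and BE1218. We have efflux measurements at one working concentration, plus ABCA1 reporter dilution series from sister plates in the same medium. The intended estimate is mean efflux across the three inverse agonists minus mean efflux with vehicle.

Each reporter reading arises from receptors distributed among complexes with coactivators and corepressors. A ligand shifts that distribution, and close analogues can shift it oppositely. Vehicle wells already have some transcription, so the signal can move either way.

Suppose compound i changes ABCA1 expression by dᵢ, and efflux changes by roughly k × dᵢ. Your pooled estimate is then k × (d₁ + d₂ + d₃)/3. It describes suppression only if every d is negative. A positive term cancels part of the effect, however many replicates you collect.

The shared label cannot guarantee those signs. In astrocytoma cells, BE1218 partially activates the ABCA1 reporter, whereas its relatives GSK2033 and SR9238 suppress it. This rests on limited tumour-line evidence and conflicts with earlier BE1218 reports, so determine the signs yourself.

1. Subtract vehicle to preserve direction, then divide by the reference window to set the scale: R = 100 × (compound − vehicle)/(T0901317 maximum − vehicle).
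2. Inspect the curves, beginning at or below 1 µM, since higher SR9238 concentrations can spuriously activate nanoluciferase readouts. Plateaus near 100 indicate full agonists, lower positive plateaus partial agonists, and negative values suppressors.
3. Fix the groups from R at the concentration used for efflux. Leave differences within replicate error unranked.
4. Corroborate with TR-FRET recruitment of the coactivator SRC1 to both isoforms, favouring LXRβ, whose potency better tracks ABCA1 potency. Take efficacy from cells, since full recruitment can accompany partial induction. Test non-recruiters for antagonism against 3 µM 24-hydroxycholesterol.
5. Confirm endogenous ABCA1 transcript changes and viability.
6. Calculate the efflux difference using confirmed suppressors only, and report any partial inducer separately.

The result describes efflux under ABCA1-suppressing treatments. Attributing it to LXR needs further controls, because GSK2033 reportedly also activates PXR, FXR and RXR.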